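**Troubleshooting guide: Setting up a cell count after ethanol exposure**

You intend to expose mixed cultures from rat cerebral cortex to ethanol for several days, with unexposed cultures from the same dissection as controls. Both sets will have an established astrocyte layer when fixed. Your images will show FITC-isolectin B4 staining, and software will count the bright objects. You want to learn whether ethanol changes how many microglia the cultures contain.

**Problem to expect.** The software will find round microglia and miss ramified ones, which this lectin stains weakly. Totals will be low, and a shift in shape will look like a gain or loss of cells.

**Cause.** The reason for the faintness is unsettled. Ramified cells may bind less lectin, or the stain may be too insensitive for thin cells.

**Fix.** Label with anti-Iba1 (1:800) or the CD11b antibody OX42 (1:50) overnight at 4°C, followed by a Cy3 or Cy5 secondary for one hour. Both reveal round and ramified cells. Stain the two sets together, keep camera settings constant, and count all antibody-positive cells in at least ten random fields per culture. Record round, lectin-bright cells in their own column.

**Check.** On co-stained exposed and unexposed coverslips, score the lectin with Iba1 hidden, then display Iba1 and count the additional cells. Simply confirming Iba1 in the bright objects cannot expose omissions.

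**Decision.** Unless both stains pick out the same cells in both groups, judge ethanol's effect from the antibody count.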